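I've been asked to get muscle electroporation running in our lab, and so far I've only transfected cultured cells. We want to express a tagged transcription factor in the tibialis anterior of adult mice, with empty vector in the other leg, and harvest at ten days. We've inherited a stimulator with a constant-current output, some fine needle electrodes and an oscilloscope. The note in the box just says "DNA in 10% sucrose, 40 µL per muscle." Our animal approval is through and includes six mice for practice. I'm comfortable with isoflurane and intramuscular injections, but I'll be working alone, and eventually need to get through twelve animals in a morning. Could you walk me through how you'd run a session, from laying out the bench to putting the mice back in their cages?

Take one mouse at a time, allowing 15 minutes each, and pulse each leg within seconds of injecting it. Sucrose's low conductivity strengthens the local field, but only briefly.

- Beforehand, verify the current on the oscilloscope across a 1 kilohm power resistor, measuring differentially unless the output is isolated. Check that it holds at several kilohms, since stimulators can run out of voltage.
- Lay out a heat pad, warm recovery cage, sterile electrodes fixed 4 mm apart, and labeled insulin syringes containing 20 µg endotoxin-free plasmid in 40 µL sucrose.
- Anesthetize, weigh, mark, apply eye ointment, give approved analgesia, and shave and disinfect both legs.
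- Insert the electrodes on either side of the muscle belly, inject slowly between them, withdraw the syringe and pulse. I'd start with five 20 ms pulses at 1 Hz and 20 mA, aiming for roughly 40 to 60 V.
- Record the voltage and repeat with empty vector, alternating sides between mice.
- Return each mouse once walking, and check gait the next day.

Use the practice mice to compare 10, 20 and 40 mA with GFP, four legs each. At ten days, choose the lowest current giving good coverage with few central nuclei, since regeneration could confound your transcription factor's effects.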